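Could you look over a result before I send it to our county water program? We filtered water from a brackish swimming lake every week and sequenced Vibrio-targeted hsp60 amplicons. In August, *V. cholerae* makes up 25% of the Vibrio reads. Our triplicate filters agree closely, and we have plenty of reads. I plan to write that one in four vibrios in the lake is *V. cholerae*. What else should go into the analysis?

Change that sentence first. I would write, "*V. cholerae* supplied 25% of Vibrio reads, which probably overstates its cell share, perhaps about twofold." Like *V. vulnificus*, it tends to be overrepresented in hsp60 data. Both have a copy on each chromosome, and primer binding may add to the effect. Your triplicates share any such bias, so their agreement cannot expose it.

That twofold guide is thinly supported and may not hold for your protocol. To get a defensible number, take even and uneven mixtures of counted cells of your main lake species through extraction, PCR and sequencing. Remove non-Vibrio reads and pool both copies under their species.

For each species in the even mixture, divide read share by cell share to get its efficiency. Divide each lake read share by the matching efficiency, then rescale the results to total 100%. Trust this only as far as it recovers your uneven mixtures. For species you could not include, try several efficiencies and give the county an interval. Add total Vibrio qPCR to flag weeks with few vibrios.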